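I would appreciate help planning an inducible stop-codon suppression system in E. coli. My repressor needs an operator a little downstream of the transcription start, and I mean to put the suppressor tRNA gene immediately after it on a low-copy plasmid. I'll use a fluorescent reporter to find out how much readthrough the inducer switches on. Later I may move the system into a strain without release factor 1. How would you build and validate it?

The customary approach is to fuse the parts as you describe and trust RNase P to trim the transcript as it would a natural precursor. Its flaw is that a transcribed operator can cost the suppressor all of its function. The leucine amber suppressor supP fails this way behind the lactate-responsive LldR promoter, and a hammerhead ribozyme restores it. Other pairings may escape the problem, but design yours with the ribozyme from the outset.

First, retain the operator wherever your repressor needs it.

Second, and most important, place the hammerhead between that operator and the tRNA. Write its 5′ arm as the reverse complement of the tRNA's first bases, and arrange for self-cleavage immediately before tRNA position one. I recommend this because it has worked in use, though it has not been ranked against other fixes. A natural leader behind the operator would need separate validation.

Third, if you still want the plain fusion, make it in parallel. Add a constitutively expressed suppressor as a positive control and an empty vector for background.

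Fourth, put all four into a host that has its normal release factors and carries no suppressor. Use constitutive GFP with one stop codon matching your tRNA, at a site that tolerates the inserted amino acid. Save the strain lacking release factor 1 for later, and expect substantial amber readthrough there without inducer, even with the ribozyme.

Fifth, measure fluorescence per optical density in induced and uninduced cultures of each. This will expose an inactive construct, though it cannot say why it is inactive.

Finally, act on the pattern. No signal anywhere means you should repair the assay. Signal from the positive control alone sends you back to the promoter and ribozyme. A plain fusion with plenty of induced signal over background and acceptable leak can stay. Where that fusion is poor and the ribozyme construct performs, adopt the ribozyme construct.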